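A timetable built around quick responders makes slow ones look incapable.

In thick, cool spinal cord slices, the channel blocker ZD7288 can need about ninety minutes to act, probably partly because it penetrates slowly. With the brief exposure used for thin, warm slices, neurons that depend on the channel seem indifferent to the drug.

Similarly, resistant E. coli mutants usually form colonies near an antibiotic spot within two days. Under sulfonamides they grow so slowly that plates need about a week, and an early inspection finds no resistance. In both cases, "not yet" is recorded as "no".

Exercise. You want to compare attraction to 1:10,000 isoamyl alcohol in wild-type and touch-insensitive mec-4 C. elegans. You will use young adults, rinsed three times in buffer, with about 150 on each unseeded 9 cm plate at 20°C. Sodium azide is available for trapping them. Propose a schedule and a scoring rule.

Solution. The customary hour, beginning at plating, suits animals that set off immediately. Any that start late risk being underrated, like the deep neurons and slow colonies. Washed mec-4 worms happen to clump for about 15 minutes, which should understate their attraction, although the bias has not been measured.

Unlike the colonies, they need more than extra time, because the odorant evaporates and spreads while they are delayed. Excluding worms at the origin cannot restore that exposure either.

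Plate both strains without odorant or azide, wait 15 minutes, and confirm dispersal. Spot 1 µL each of odorant and solvent on opposite sides. Five minutes later, add 1 µL of 1 M azide to each. After a fixed period exceeding two hours, count only trapped worms and calculate (odor − control)/(odor + control).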